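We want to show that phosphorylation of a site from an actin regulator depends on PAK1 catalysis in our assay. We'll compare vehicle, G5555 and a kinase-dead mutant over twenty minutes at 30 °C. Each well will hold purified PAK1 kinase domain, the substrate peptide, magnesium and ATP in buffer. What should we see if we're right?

A drug and a dead mutant both leave inactive protein behind, and such treatments can agree misleadingly when that protein recruits partners and switches on another pathway. In fibroblasts, inactive PAK appears to scaffold excess PI3K signalling. The evidence is mixed across labs, which is why cell experiments call for checking phospho-AKT and cortactin rings, and testing whether a defect survives PI3K co-inhibition.

That route needs binding partners, PI3K and membrane lipids, however, and your wells contain none of them. There is no second pathway for the inactive kinase to stimulate.

If the peptide is a substrate, expect phosphate to accumulate with vehicle, fall with increasing G5555, and stay near background with the mutant. Go ahead with your three conditions, measure within the linear part of the reaction, and read the lost signal as lost PAK1 catalysis.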